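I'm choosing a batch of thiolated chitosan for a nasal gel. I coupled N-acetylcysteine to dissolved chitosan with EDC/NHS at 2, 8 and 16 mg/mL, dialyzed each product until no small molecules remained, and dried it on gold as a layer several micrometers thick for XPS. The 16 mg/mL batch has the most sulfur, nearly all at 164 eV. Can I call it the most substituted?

Yes. Extra sulfur can signal coating loss when free thiol meets a nanometer-scale chitosan film on gold, where it apparently pushes the polymer off and binds the metal. You coupled in solution and removed the unreacted thiol before any gold was present, and your layer is far thicker than XPS can see through. The gold is just a holder. Rank the batches normally, using total sulfur times the 164 eV area fraction. If the lead exceeds replicate scatter, the 16 mg/mL batch is your most substituted.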